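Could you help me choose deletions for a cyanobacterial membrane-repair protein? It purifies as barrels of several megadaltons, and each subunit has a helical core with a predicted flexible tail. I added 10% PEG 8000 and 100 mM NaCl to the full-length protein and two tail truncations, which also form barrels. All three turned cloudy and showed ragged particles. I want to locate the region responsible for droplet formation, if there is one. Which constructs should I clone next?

Take the barrels apart before they meet PEG and salt. Assembly can tie up the flexible regions you want to test, and crowding then clumps intact barrels, so your deletions may look alike whatever their subunits can do.

Titrate urea into each construct, following size by light scattering and folding by circular dichroism. Choose the lowest concentration that dissociates all three while sparing their cores. If the cores unfold first, this route is unsuitable.

That concentration must remain in the final sample. If it is 3 M, mix protein in 4 M urea with an equal volume of 2 M urea, 200 mM NaCl and 20% PEG, both buffered. Image after fifteen minutes alongside buffer-only, urea-only and PEG-with-salt controls. Score shapes, because cloudiness cannot distinguish clumps from droplets.

Your next clone should be an assembly-defective mutant. If it forms droplets without urea, that points to disassembly as the cause rather than denaturation. Build your deletions in that background, where losing droplets can tell you which region condensation needs.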